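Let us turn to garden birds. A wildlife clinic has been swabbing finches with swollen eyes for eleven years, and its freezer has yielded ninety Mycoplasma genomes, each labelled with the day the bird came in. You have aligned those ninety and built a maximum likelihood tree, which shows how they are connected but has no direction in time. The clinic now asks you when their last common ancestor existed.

You will be tempted to pick whichever root makes divergence track sampling date best, as TreeTime and rtt do. But that regression counts shared branches repeatedly, and it can land on the wrong root. Expect perhaps one fit in three or four to fail diagnostics even with a strict clock, depending on conditions.

Instead, hand your unrooted tree and dates to treedater, LSD or BactDating with root search switched on. They choose the root while fitting the dates, and failures should drop to a few percent. Check your own fit in DiagnoDating.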